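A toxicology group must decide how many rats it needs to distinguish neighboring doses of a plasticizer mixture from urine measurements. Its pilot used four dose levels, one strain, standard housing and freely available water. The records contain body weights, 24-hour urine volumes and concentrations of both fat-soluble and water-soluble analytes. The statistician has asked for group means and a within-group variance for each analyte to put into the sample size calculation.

The telling detail is that these are whole-day collections from animals living alike. Much of the dilution has probably averaged out, so routinely converting to amount could inflate the variance and the number of rats required.

To see why, take detected values and subtract dose-group means from log concentration and log volume, leaving c and v. Amount is concentration times volume, so its log residual is c + v, and

Var(c + v) = Var(c) + Var(v) + 2Cov(c,v).

The regression slope of c on v is b = Cov(c,v)/Var(v). Substitution gives

Var(c + v) − Var(c) = Var(v)(1 + 2b).

Conversion therefore reduces log-scale scatter only when b is below −0.5. Extra water diluting a fixed amount gives b = −1. Spilled urine changes volume without changing concentration, pulling b toward zero. A lipophilic compound whose concentration ignores flow also gives zero, and then all the volume variance is added. Scatter from absorption, metabolism and assay recovery survives either way.

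Most of a mixed panel can thus get worse. Even polar metabolites may deteriorate or improve by only hundredths in R². Those sizes are thinly supported and do not extend to spot samples, variably hydrated people or altered kidney function, so apply the algebra to each pilot analyte.

1. Check for a dose trend in volume, which would make conversion shift the group differences too.
2. Calculate amounts, including amounts per kilogram if doses were weight-based and weights vary.
3. Form c and v, and compare b with −0.5.
4. Fit each measure to dose using the same animals, and bootstrap within groups for an interval on the R² difference. Retain concentration unless amount clearly wins.
5. Check rank correlation and adjacent-group separation, since a flattening response can be mistaken for noise.

Give the statistician the means and variance of the retained measure, both on the same scale.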